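One micromolar BAY 87-2243, a mitochondrial inhibitor, can stop respiration in human cancer cells yet leave mouse melanoma cells respiring. The drug's binding site may differ between species, and the borrowed dose promises more inhibition than it delivers.

Many dyes bleach with at least the cube of two-photon laser power. Fixed DAPI, a DNA stain, bleaches less steeply near 590 nm, and nobody knows why. These cases share a pattern: the forecast describes its source better than its target.

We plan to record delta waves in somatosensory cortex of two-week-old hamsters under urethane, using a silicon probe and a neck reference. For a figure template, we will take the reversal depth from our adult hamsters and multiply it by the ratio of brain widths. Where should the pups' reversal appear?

This forecast also crosses between groups, and assumes that only size changes.

- The human cells and other dyes correspond to adult hamsters.
- The dose and exponent correspond to reversal depth.
- The mouse cells and DAPI correspond to pups.

Suspect that the template will be too shallow, making healthy pups look abnormal. That direction comes from rat hindlimb cortex, where delta under urethane reverses near 400 µm in adults but gradually at 750–900 µm at days 14–16, peaking in layer VI. Thickness matures before middle-layer currents do, so scaling down increases the error. Hamsters may differ. Profile the whole cortex in several pups, and build the template from their median sign-change depth.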